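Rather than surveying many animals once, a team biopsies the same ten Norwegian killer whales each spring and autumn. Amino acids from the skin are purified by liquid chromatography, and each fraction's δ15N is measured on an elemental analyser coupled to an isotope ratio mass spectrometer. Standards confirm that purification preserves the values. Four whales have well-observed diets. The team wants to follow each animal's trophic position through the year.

The usual calculation, TP = 1 + (Glu − Phe − 3.4)/7.6, would place these hunters near the level of herbivores.

**Question 1. Why doesn't this instrument avoid the problem, and what should be calculated?**

The cause is biological. The two amino acids separate less per trophic step than the equation supposes, however they are measured. Proline gives more believable estimates for this population's skin through TP = 1 + (Pro − Phe − 3.1)/4.5. Keep the same constants in both seasons.

**Question 2. What must happen before the series is interpreted?**

The four well-observed whales should come out about one level above their prey, averaged by dietary contribution. A large mismatch means the estimates cannot be relied on. This check matters because findings differ among laboratories and the formula sometimes orders species incorrectly. Even a good match supports comparisons only within this population and tissue.

**Question 3. Does a steady TP rule out occasional mammal meals?**

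No, and skin threonine cannot settle the matter either. Group the samples by their raw Ala, Asp, Glu, Gly, Leu, Lys, Phe, Pro and Ser values, with Euclidean distance and complete linkage. Name the groups from the known diets, and treat membership as tentative evidence about recent months.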